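When does an absent signal mean anything? I've been reading about kidney cells grown in perfused chips, where some compounds kill without raising the injury marker KIM-1 in the outflow. The marker has to be made and then shed, and those compounds possibly hinder shedding.

Likewise BioID, which tags a protein's neighbours with biotin, can miss one sitting right beside the tagging enzyme, perhaps because it offers few sites for attachment. Each method needs a second event before it reports the first.

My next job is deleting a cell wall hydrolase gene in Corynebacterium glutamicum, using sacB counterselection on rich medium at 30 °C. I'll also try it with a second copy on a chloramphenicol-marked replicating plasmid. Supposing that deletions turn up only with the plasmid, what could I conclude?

I too would be relying on further events. Like a marker awaiting shedding or a neighbour awaiting its tag, a viable null stays invisible until it has come through recombination, competition and sucrose. The plasmid might merely help it through, and I'd wrongly write "essential".

In Mycobacterium smegmatis, deletions recovered only with a second copy can grow well without it. Here that's a suspicion, so I could claim only consistency with a growth requirement. The mycobacterial test swaps the integrated copy for empty vector. Since mine replicates, I'll displace it from the deleted strain with a differently marked empty plasmid sharing its replicon, alongside a gene-carrying control. I'll select only the newcomer and verify gene loss by PCR and Southern blot. Easy displacement would give me the null, and displacement by the control alone would support essentiality.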